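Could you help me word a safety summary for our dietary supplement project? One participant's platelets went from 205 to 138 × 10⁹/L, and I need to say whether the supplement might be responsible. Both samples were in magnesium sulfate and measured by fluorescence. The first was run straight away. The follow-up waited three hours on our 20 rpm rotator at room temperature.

Falls like this can develop inside the tube, as continuous rotation produces platelet clumps that go uncounted. Although magnesium sulfate is stable standing upright, three hours of turning costs about a third of the count, much as in citrate. Comparing your visits directly therefore confuses handling with treatment.

Estimate the fresh follow-up as 138 / (1 − 1/3), or roughly 207, essentially the baseline value. Report the measured 138 with its handling history and this approximate estimate. Because individuals differ considerably, obtain a new sample and count it immediately before attributing anything to the supplement.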